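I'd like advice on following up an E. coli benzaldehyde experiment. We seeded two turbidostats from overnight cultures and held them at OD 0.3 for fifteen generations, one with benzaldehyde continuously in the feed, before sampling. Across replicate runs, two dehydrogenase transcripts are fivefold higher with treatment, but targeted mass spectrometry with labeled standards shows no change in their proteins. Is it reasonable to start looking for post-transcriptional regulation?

Most people would next measure translation and protein degradation, and that is right here. Protein inherited from an untreated overnight can hide induction when cells are harvested within a doubling or two of stationary phase. Your fifteen generations of steady growth diluted that material about thirty-thousandfold, so it cannot plausibly explain the mismatch.

Go ahead with ribosome profiling and matched RNA measurements, and determine both proteins' half-lives by isotope pulse-chase in each condition. Fewer footprints per transcript would indicate reduced translation, while faster loss of labeled protein would indicate increased degradation.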